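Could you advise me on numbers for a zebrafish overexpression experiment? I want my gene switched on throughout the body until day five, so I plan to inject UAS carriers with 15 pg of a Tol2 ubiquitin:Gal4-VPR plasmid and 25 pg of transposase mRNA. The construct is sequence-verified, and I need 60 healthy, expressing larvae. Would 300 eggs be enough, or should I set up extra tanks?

Gal4's DNA-binding domain is far more toxic than QF's when each is fused to VPR and expressed ubiquitously through Tol2 in zebrafish. At your dose, expect almost no Gal4-VPR larvae by day five, so extra tanks will not help. Move to QF-VPR with a QUAS responder, which most embryos should tolerate. The evidence comes mainly from one laboratory, so first try 1, 3, 7.5 and 15 pg with transposase. Then divide 60 by the fraction of injected eggs yielding healthy, expressing larvae, and add some spares.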